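Picking an edited yeast colony off a plate sounds easy. But when the CRISPR plasmid uses the GAL1 promoter twice, the handsomest colonies are often failures. The repeats probably recombine and discard part of the editing equipment, so those cells flourish while the others struggle with cut DNA.

Now consider counting HIV reporter copies integrated in primary T cells. Wait a week, and a drug that reduces integration and also silences the virus may seem ineffective. The untreated cultures have lost copies meanwhile, probably because cells expressing viral genes fall behind.

Either way, the cells bearing a cost seem to lose their place before anyone looks. Let us take that into a metabolism lab.

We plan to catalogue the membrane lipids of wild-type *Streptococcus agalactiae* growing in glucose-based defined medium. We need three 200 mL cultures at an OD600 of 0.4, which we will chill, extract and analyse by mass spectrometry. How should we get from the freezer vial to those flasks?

Scaling up means repeated division, and under a handicap, division rewards whoever escapes it. Defined medium supplies the handicap here, and a chain of starter cultures would be our week of waiting. The vigorous culture at the end could be our big yeast colony, and we would publish a variant's lipids as normal.

No analogy tells you which variant, so here is the fact to learn. Within one to three overnights, defined medium can enrich mutants of FabT, the repressor of fatty acid synthesis, possibly because it supplies no fatty acids.

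So build up your three starters in Todd Hewitt broth. Collect them in exponential growth, keep a pellet of each, wash twice, and seed the flasks at 0.05. Reaching 0.4 then takes only three generations. Some broth-derived lipid may remain, so report that history. Finally, sequence *fabT* from the starters and the very populations you extract.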